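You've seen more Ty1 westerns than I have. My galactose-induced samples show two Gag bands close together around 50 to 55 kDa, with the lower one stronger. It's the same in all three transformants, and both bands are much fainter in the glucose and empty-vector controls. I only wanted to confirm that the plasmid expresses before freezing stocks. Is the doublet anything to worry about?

No, that doublet is what you want to see. The upper band is almost certainly the Gag precursor, p49, and the lower one is mature p45, made when Ty1 protease trims the C terminus. Both run a little larger than their names suggest. A stronger lower band is normal and indicates that particles are assembling and the protease is working.

The faint bands in your glucose and empty-vector controls are expected from the genomic Ty1 elements in most lab strains. The strong increase on galactose in all three transformants confirms that your plasmid expresses.

Go ahead and freeze all three in 15% glycerol at −80°C. Grow the stocks in selective glucose medium from cells that were never induced, since the galactose cultures may have picked up new insertions.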